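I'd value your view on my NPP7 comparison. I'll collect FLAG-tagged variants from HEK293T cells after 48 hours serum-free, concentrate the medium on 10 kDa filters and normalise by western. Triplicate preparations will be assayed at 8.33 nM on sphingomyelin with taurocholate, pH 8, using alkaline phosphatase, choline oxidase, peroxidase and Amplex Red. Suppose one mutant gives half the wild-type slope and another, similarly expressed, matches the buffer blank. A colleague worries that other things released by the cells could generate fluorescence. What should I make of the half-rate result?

Your readout is resorufin, formed when peroxidase uses hydrogen peroxide to oxidise Amplex Red. Anything supplying peroxide, choline or phosphocholine could therefore contribute, so your colleague's concern is reasonable. Concentrated medium could retain some choline and contain host oxidases or sphingomyelinases. However, residual choline would tend to give an early burst, and secreted acid sphingomyelinase works poorly at pH 8.

More decisively, consider what you would see if the half-rate mutant were really dead. Host material would have to supply half the wild-type slope, and it should do much the same in your other mutant preparation. That preparation came from the same cells and processing, and similar expression means you added a similar amount of medium. Yet it matches buffer. Host background is therefore far too small to explain the result. Catalase or reductants could hide some signal, but they too should be shared, and would have to differ consistently between preparations to produce a twofold gap.

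The remaining issue is the precision of the ratio. A saturated western can misjudge enzyme concentration appreciably, and limiting coupling enzymes would compress differences in rate. Neither is suggested by what you describe, provided the bands are within the linear range and you use steady slopes that scale with the amount of enzyme.

I would read the result as real NPP7 activity, with the mutant retaining about half the wild-type activity per unit of secreted protein under these conditions. The inactive mutant already provides the background control your colleague wants, so you do not need to purify the proteins to say this. A single substrate concentration will not tell you whether the loss comes from slower turnover, weaker substrate binding or a smaller correctly folded fraction.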